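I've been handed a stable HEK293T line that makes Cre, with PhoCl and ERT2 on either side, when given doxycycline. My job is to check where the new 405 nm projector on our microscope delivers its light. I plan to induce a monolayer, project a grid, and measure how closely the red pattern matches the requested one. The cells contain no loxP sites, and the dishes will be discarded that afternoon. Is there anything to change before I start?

I recognise this layout as one that can disappoint. In stable, inducible HEK293T cells, flanked Cre can go from green to red and still produce no detectable recombination. That matters whenever someone takes the colour as evidence that a reporter will switch or a gene will be deleted. For such a job, I would build full-length Cre with a free N-terminus, one PhoCl and two ERT2 domains behind it, and manage its leak by lowering expression.

These cells, however, have no loxP sites, and nothing I am measuring depends on Cre. I only need to see where light converts PhoCl, and the flanked protein does photoconvert. Reading red as a record of illumination is correct, and a new construct would add nothing to my answer.

I'll induce for about a day and confirm that the cells are green. The red fades within minutes, so I'll set up the camera beforehand and image straight after exposure. If green cells within the grid fail to redden, I'll correct the wavelength or dose. Then I'll overlay the two patterns and align the projector, using the line as it is.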